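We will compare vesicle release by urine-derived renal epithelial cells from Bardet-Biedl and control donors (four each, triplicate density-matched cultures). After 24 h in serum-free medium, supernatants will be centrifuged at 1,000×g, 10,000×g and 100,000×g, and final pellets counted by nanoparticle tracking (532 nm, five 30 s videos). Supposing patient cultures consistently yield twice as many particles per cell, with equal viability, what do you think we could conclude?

The straightforward reading is that Bardet-Biedl cells put about twice as many small extracellular particles into their medium as control cells do. Matched density and equal viability make crowding or cell death unlikely explanations.

Nanoparticle tracking counts anything that scatters enough light, so could particles already in the medium produce the difference? The largest usual source, serum, is absent during collection. Whatever remains from the medium, supplements or resuspension buffer should be similar in both groups, since they receive the same medium and processing. With matched cell numbers, that background adds about the same amount to each per-cell value and pulls the ratio towards one. For example, if it made up a fifth of the control count, an observed twofold difference would correspond to a true difference of 2.25-fold. To create the result, background would have to be consistently much higher in patient cultures, and nothing in this design suggests that. A processed medium blank would refine the absolute yields without changing the direction of the comparison.

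The straightforward reading therefore holds. With donors as the unit of analysis, four per group with triplicates averaged, you could conclude that these patient-derived cells yield roughly twice as many particles per cell in the small-vesicle fraction over 24 hours, consistent with increased vesicle release.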